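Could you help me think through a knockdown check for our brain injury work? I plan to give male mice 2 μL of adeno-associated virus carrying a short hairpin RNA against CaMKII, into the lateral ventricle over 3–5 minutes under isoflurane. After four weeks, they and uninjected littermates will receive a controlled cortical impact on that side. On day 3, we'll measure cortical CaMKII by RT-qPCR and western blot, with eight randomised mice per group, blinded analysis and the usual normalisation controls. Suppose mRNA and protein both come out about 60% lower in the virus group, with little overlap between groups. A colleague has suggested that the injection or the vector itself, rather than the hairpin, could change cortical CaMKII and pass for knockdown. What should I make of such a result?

Let's start with what normalised qPCR and westerns assume, which is that both samples contain a similar mix of cells. That comes easily in culture, but injured cortex loses neurons and gains inflammatory cells. Since CaMKII is largely neuronal, it can fall without any silencing. Both our groups receive the impact, though, so only an extra effect of the treatment could fool us.

Could the injection or vector supply that? We have a narrow needle track, a small ventricular volume, a mildly inflammatory vector and four weeks of recovery. To mimic our result through cell loss, they would have to remove something like half the remaining neuronal material in the sample. Uninjected controls cannot formally exclude this, but a small local effect is much likelier than such conspicuous damage.

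We should also consider that heavy hairpin expression can itself harm neurons, and that ventricular delivery in adults often reaches cortex unevenly. A 60% fall needs broad transduction, so it is worth viewing any vector reporter and probing the same lysates for a neuronal marker such as NeuN. Toxicity large enough to explain the result should pull that marker down too.

So we should read a consistent 60% fall in both mRNA and protein as most likely real hairpin-mediated knockdown. The injection or vector might shift the exact percentage, but is unlikely to account for it. A scrambled-hairpin vector becomes important when we attribute injury outcomes to CaMKII, because modest nonspecific effects could matter there.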